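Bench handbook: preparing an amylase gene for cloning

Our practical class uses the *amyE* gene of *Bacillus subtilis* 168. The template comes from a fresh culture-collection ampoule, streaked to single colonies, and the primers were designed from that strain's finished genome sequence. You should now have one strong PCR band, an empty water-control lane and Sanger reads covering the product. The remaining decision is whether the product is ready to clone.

1. **Align the reads to the strain's annotated gene,** because the product's identity is all that needs confirming. Copies per genome matter when an isolate from a mixed sample might owe its band to traces of foreign DNA. This pure strain's genome sequence already establishes carriage, so PCR and Sanger sequencing suffice.
2. **Inspect mismatches in the chromatograms,** since poor base calls can resemble mutations.
3. **Purify and clone the matching product.** Cleanup removes primers and polymerase that could interfere.
4. **Sequence the finished insert,** because individual clones can contain PCR errors.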